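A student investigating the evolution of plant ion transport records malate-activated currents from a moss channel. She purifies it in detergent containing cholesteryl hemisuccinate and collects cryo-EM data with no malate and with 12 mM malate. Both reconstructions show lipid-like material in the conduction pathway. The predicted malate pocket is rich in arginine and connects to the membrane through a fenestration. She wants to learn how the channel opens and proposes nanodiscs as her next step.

Question 1. Why is it too early to blame the missing bilayer?

Answer. Cholesteryl hemisuccinate (CHS) may fill the pocket in both samples, with its sterol in the fenestration and its succinate standing in for malate. This appears to stabilize lipid plugs. Its enrichment in micelles can offset a large malate excess.

Question 2. What should she do first?

Answer. After examining the pocket for sterol-linked density, she should remake the protein under matching conditions but without CHS at any stage, then freeze it with and without malate. She should classify all datasets equally on pore and fenestration density, leaving symmetry off so that asymmetric lipids stay visible. Plugs and side chains will be more informative than backbones.

Question 3. How should she interpret the outcome?

Answer. Unplugged classes that need both malate and the absence of CHS would support interference, a mechanism with little evidence behind it so far. They would prove neither conduction nor lipid gating in the plant. An unchanged result would justify her nanodiscs, followed by experiments under voltage.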